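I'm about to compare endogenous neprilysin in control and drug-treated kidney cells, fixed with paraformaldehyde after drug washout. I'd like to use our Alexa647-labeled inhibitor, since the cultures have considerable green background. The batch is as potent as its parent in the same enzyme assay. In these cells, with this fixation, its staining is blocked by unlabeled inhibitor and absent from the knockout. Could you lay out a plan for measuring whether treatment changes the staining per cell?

The standard move is to choose far red to avoid autofluorescence, and its weakness is that it treats the dye as having no influence on binding. A fluorophore can cost an inhibitor much of its potency, even from a solvent-exposed site, and a probe that works on living cells can fail on fixed ones. That matters when a conjugate is chosen on color alone, or has only been used in a different preparation.

Yours matches its parent in a common assay and stains specifically in the very cells and fixation you intend to use. That answers both concerns, so you can take the benefit of the low background and proceed.

1. Seed control and treated cells at the same density, spreading both conditions across each plate. Repeat the experiment with independently grown cultures.
2. Treat, wash out the drug and fix according to your existing protocol.
3. Stain all wells from one working dilution of your current batch, keeping your established concentration, time, temperature and washes. Add a nuclear counterstain for finding the cells, and include the background wells you normally run.
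4. Set the far-red exposure so that the brightest cells do not saturate the detector, and hold it constant across conditions.
5. Select fields from the nuclear channel or by preset stage positions, so that probe brightness does not guide your choice.
6. Outline the cells without using the probe channel. For each cell, calculate corrected signal as integrated far-red intensity minus cell area times mean background intensity.
7. Average the cells within each well, and then the wells within each condition, to obtain one treated and one control value per independent culture.
8. Divide treated by control for each culture, and summarize those ratios with a confidence interval.

Run the experiment with the Alexa647 probe you have, and report that ratio as the effect of treatment on neprilysin staining.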